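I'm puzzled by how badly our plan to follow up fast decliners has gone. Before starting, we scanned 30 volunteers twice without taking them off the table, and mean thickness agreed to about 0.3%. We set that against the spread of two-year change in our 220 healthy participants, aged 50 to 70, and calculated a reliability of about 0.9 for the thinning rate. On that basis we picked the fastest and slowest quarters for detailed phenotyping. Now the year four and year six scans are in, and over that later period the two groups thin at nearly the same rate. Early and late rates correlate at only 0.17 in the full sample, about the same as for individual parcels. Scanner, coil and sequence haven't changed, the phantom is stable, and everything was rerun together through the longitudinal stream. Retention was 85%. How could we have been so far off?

Most likely, your 0.3% left out most of the error. Scans taken without leaving the table share head position, shim, hydration and time of day, all of which differ between visits. Your calculation counted that variation as real differences in thinning, and a phantom would miss most of it. Healthy people differ little in true thinning over two years, so your extreme quarters were largely selected on noise and then regressed to the mean.

If 0.3% is the per-scan standard deviation, a between-visit error of about 0.9% would take reliability from 0.9 to roughly 0.17. The parcel result fits too. Averaging over the cortex shrinks true differences in thinning roughly as much as it shrinks error, so change in mean thickness tends to be little more reliable than in a typical parcel.

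Two other things could contribute. If both rates use the year two scan, its error pushes their correlation down, so compare years zero to two with four to six. True rates may also vary over time, making fast decline a phase. Dropout is unlikely to explain this much.

The quickest check is to correlate successive two-year changes. Visit noise drives that correlation towards minus 0.5, whereas sustained differences in rate make it positive. To confirm, rescan about 30 people of the same age a week or two apart and redo your calculation, estimating true slope variance from all six years. If reliability remains high, changing rates become the better explanation.

I'd now fit a mixed model with random slopes to all four visits, adjusting for motion and time of day. With steady rates and independent errors, a two-year reliability of 0.17 implies about 0.65 to 0.7 over six years, which is usable. Test your phenotypes as interactions with time, keeping all 220 people in a joint model or multiple imputation to account for the selection. Treat any null results from the original groups as inconclusive.

If you still need extreme groups, reselect on the six-year slopes and check that they separate at year eight, bearing in mind the shared scan problem.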